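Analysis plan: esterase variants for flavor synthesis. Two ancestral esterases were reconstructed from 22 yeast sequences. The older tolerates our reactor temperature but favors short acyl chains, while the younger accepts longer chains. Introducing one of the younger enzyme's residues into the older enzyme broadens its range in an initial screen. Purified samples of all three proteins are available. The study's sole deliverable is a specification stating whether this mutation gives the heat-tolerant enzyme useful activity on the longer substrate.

A small alignment is a concern when a substitution is said to have caused an ancient change in function, because independent later gains can be misread as a single early one. This specification makes no claim about when the residue arose. It concerns what a defined mutation does in a protein we possess, so direct comparison answers the question and no further homologs are required.

We will assay the parent, the mutant and the younger enzyme using three independent preparations of each, with enzyme-free blanks and randomized plate positions. Initial rates across a range of substrate concentrations will be fitted to obtain kcat/Km for both chain lengths. The primary outcome will be the mutant-to-parent ratio of catalytic efficiency on the longer substrate, with a confidence interval calculated on the log scale across preparations. We will also measure the activity remaining after one batch period at reactor temperature.

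If the mutant meets the process requirements for activity and stability, the specification will state that the substitution is sufficient to confer useful activity in this background.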